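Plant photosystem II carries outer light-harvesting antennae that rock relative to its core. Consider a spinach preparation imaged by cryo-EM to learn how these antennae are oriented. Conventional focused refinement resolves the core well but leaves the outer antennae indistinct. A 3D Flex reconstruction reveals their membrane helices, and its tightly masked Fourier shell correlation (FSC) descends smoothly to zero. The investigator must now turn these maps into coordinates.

A masked curve cannot settle which map to trust. The flexible half-maps share a deformation model that may introduce correlated noise, and masking discards the solvent where this noise may be evident. Noise substitution corrects for the mask itself and does not replace looking outside it.

The decisive step is to calculate the FSC without a mask, from unfiltered half-maps, for both reconstructions. Normally this curve falls earlier than the masked one and remains near zero up to Nyquist. A late plateau, bump or rise confined to the flexible reconstruction suggests overfitting. One present in both points to a common cause, such as duplicate particles.

When overfitting is suspected, note where it begins and reserve the flexible map for antennae resolved at clearly coarser resolution. Low-pass filter to their local resolution and fit known structures with distance restraints, leaving side chains uninterpreted. Refine the entire assembly against the conventional map with reference restraints, and calculate the model-map FSC against that map.

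A clean unmasked curve and better density justify using the flexible map to its local resolution, although they do not prove it free of bias.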